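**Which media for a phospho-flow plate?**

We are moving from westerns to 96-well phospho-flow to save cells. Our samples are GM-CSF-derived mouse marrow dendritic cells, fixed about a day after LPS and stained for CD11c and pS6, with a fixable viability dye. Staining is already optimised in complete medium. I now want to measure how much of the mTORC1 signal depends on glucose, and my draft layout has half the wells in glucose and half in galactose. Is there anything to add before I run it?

**Accepted answer**

Yes, give most of that plate to a glucose dilution series with nothing replacing the missing sugar. Your present layout will probably produce overlapping pS6 histograms even though mTORC1 is sensitive to glucose shortage.

Galactose supports little glycolysis, but it also ends the nitric oxide production that holds back respiration in these cells. With mitochondrial ATP available, AMPK never applies its brake to mTORC1. That happens before fixation, so a cytometer is as easily misled as a blot.

Here is how I would run it:

1. Start every well with 8 hours of LPS in ordinary medium, since the cells need glycolysis to get activated.
2. Wash thoroughly and switch to 10, 4, 2, 1, 0.5 and 0 mM glucose. Use dialysed serum throughout.
3. Keep some glucose-free wells with 10 mM galactose to separate energy stress from other glucose needs. Add wells with both sugars, which should look like glucose alone, and wells with 20 nM rapamycin to set your pS6 floor.
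4. After roughly 20 hours, apply the viability dye, fix and stain. Compare median pS6 fluorescence in live CD11c-positive singlets, and record survival.
5. Blot pooled sister wells for pACC, pS6K, pS6 and HIF1α. Look for pACC climbing as pS6K drops in low glucose, with neither moving much in galactose.
6. On a flux plate, subtract acidification after 2-deoxyglucose from basal acidification, and oxygen consumption after oligomycin from basal consumption. Galactose should reduce the first value and increase the second.

Do not use HIF1α as a shortcut. It is lost in galactose too, despite active mTORC1. To check its activity by qPCR, measure Phd3, since Hif1a message does not track the protein.

The expected pattern comes from qualitative blots in one culture system, so I cannot promise a particular fluorescence shift, and the first few hours are uncharted. Your sister-well blots will show whether it holds on your plate.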